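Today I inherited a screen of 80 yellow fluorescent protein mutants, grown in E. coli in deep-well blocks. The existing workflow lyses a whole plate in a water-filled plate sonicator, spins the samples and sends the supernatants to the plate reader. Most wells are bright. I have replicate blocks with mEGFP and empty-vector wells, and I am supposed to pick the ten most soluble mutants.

I must replace sonication with mild detergent extraction. Even without a probe, ultrasound can scatter fluorescent aggregates into the supernatant and flatter poor mutants. I'll rock the cells in B-PER, 4 mL per wet gram, for 15 minutes at room temperature, then spin in tubes above 20,000 × g for 10 minutes. My score will be supernatant fluorescence divided by supernatant plus pellet fluorescence, at equal volumes with blanks subtracted. Experience elsewhere is mixed, so I'll lyse several split cultures both ways, confirming that mEGFP extracts fully in each.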